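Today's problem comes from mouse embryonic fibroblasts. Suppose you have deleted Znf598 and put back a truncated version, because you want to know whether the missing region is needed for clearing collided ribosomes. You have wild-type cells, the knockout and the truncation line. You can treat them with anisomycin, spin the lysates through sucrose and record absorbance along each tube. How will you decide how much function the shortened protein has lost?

These traces arise because particles sediment by size: first 40S, then 60S, 80S and polysomes. Anisomycin stalls some ribosomes, others run into them, and ZNF598 promotes their disassembly. You also see halfmers, which are messages carrying an extra 40S subunit.

You might reason that splitting leaves a 40S behind, so halfmers should measure splitting. But human cells lacking ZNF598 still make them, possibly from queued initiation complexes, though that is unproven. If unchanged halfmers made up half your score, a dead protein would look half active. Scaling them to the knockout just divides by almost nothing. Report them on their own.

What the knockout suppresses is the movement out of polysomes into both 60S and 80S. Yes, include 80S, even though your splitting diagram predicts only free subunits.

So, first, run all three lines with and without anisomycin in biological replicates. Begin around 500 nM, and use a time course to find where wild type and knockout differ most. Second, integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, excluding shoulders from those peaks by one fixed rule. Third, subtract each unstressed fraction from its stressed partner to get Δ. Fourth, calculate percentage function lost as 100 × (Δwild type − Δtruncation)/(Δwild type − Δknockout), using the knockout's measured response. Fifth, average the readouts whose controls separate clearly beyond noise. They should agree, and your error bars come from the biological replicates.

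Then look at the unstressed traces, since lighter ribosome loading can imitate lost function. If they differ, assess elongation by harringtonine runoff with puromycin labelling, because a polysome-to-monosome ratio cannot establish speed. Any extra treatment you use should also be tried on the knockout.

Remember that this pattern rests on one human neuroblastoma line and the combined score is only a proposal. Confirm the directions in your mouse controls first.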